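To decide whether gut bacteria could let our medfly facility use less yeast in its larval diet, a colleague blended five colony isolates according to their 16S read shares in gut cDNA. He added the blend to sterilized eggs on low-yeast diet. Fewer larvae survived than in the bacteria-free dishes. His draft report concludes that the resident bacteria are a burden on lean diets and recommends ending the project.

This conclusion could blame the bacteria for a fault in their proportions. Because cells differ in rRNA content, cDNA can exaggerate or misidentify the dominant member, turning supportive strains into a harmful blend. He should resurvey using gut DNA, rescale the five mean abundances to total 100%, and mix cultures of matched viable density in those percentages. DNA is only a default, with sparse and conflicting evidence behind it. Before deciding about yeast, he should compare survival and weight on that diet with the new blend, the natural community and no bacteria.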